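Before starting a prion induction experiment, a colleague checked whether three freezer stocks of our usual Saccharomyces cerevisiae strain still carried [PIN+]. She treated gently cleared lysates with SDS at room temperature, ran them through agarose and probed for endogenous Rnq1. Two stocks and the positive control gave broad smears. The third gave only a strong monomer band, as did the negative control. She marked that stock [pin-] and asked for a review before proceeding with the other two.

Her call is sound. A missing smear deserves a second look when an unfamiliar prion domain is being tested, since its amyloid might stay out of the gel until boiled. In that setting, one runs heated and unheated portions and counts polymers in either.

She probed native Rnq1, however, whose prion polymers are known to migrate after room-temperature SDS treatment and dissolve on boiling. Her controls worked, and the strong monomer band shows that protein was recovered. Extra boiled lanes are unnecessary, and she can proceed with the two positive stocks.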